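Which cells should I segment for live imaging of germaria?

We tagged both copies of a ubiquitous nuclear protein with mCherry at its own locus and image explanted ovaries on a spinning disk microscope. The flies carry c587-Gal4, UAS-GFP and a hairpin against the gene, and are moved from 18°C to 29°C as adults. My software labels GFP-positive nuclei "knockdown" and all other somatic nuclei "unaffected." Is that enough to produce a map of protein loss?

Your "unaffected" class probably contains depleted cap cells. Expect c587 RNAi to reach them as well as escort and early follicle cells, even with rearing at 18°C. Silencing likely needs less Gal4 than visible GFP does, and larval driver activity may contribute. Reading the protein through a live tag changes none of that.

Classify nuclei by position, shape and a Gal4-independent marker. Don't segment on mCherry, or the most depleted nuclei will drop out. Image tagged flies without the hairpin using the same temperatures and settings. For each cell type, divide background-subtracted mCherry in the knockdown by the corresponding control value, and color your map by that fraction. Use germ cells to track imaging variation. The terminal filament presumably retains protein, but measure it too.

The cap cell effect is known only qualitatively and for few targets, so check a second hairpin and image unshifted flies for early loss. If cap cells are dimmer than their control counterparts, count them among the possible sources of any phenotype in your movies.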